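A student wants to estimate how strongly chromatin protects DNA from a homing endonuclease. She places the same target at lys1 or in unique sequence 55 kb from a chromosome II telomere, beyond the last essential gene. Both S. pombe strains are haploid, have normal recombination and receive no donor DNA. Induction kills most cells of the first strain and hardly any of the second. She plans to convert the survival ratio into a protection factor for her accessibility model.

Survival reports cutting only where cuts kill.

1. Does the ratio measure protection? No. Near a dispensable end, degradation can reach a repeat about 20 kb inward, which recombines to acquire a new end. Nearly every cut cell can survive.
2. What should her model use? It needs early cutting at both sites, measured by quantitative PCR across each target and normalized to an uncut locus.
3. How can she confirm rescue? Few sites have been characterized, so she should map survivors by PCR tens of kilobases inward and sequence the junctions.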